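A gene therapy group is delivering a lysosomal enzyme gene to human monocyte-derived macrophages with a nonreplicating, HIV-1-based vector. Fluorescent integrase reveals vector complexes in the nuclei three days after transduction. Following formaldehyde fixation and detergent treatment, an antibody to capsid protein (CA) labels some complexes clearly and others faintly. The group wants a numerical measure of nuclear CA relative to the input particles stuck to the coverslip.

Start with what produces the signal. For comparable spot volumes, mean intensity above background is roughly

I = k × n × c × a,

where k is the staining and imaging gain, n is the number of capsids, c is CA per capsid, and a is the accessible fraction. Dividing by the average for glass-bound particles cancels k:

R ≈ n × f × a.

Here f is CA per capsid as a fraction of a whole particle's CA, and a is now relative to the reference. About half of that CA forms the capsid, so one accessible capsid at the nuclear envelope gives R ≈ 0.5.

Within the nucleus, bound CPSF6 lowers a. This is indistinguishable from a fall in f, so faint spots cannot be read as uncoated until access is restored.

What restores it depends on the cell. Either the competitor PF74 or methanol suffices in HeLa-derived cells, whereas SupT1 and primary CD4+ T cells require both. Macrophages can show some CA while more remains hidden, so they need their own test.

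1. Prepare four conditions: neither treatment, each separately, and both.
2. Pulse live cells with 15 µM PF74 or DMSO for 1 hour at 37°C. T cells would start with 2 hours.
3. Fix in 4% formaldehyde for 15 minutes and wash. Give the methanol conditions 10 minutes in ice-cold methanol, then wash in PBS, block and stain.
4. Verify marker survival, CPSF6 removal by PF74 and unchanged extranuclear CA. Choose the treatment that best reveals nuclear CA, with the shortest effective pulse.
5. Compare nuclear marker counts against DMSO, since reports conflict on whether PF74 eliminates spots.
6. Segment on integrase in three dimensions and calculate R using glass-bound particles from the identically stained DMSO sample.

Two limits follow. Because n is unknown, R can exceed 1 and establishes neither CA per capsid nor integrity. Also, PF74 can open capsids, expose DNA and displace complexes from speckles, so integrity, DNA exposure and position must be measured without it.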